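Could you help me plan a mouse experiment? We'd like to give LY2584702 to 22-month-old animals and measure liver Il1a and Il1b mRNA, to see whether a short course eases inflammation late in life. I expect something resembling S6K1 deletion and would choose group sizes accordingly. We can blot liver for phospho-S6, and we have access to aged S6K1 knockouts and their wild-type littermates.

Base your group sizes on the drug's own effect. S6K1 deletion does lower cytokines in aged liver. However, in RAS-induced senescent human IMR90 cells, LY2584702 suppresses phospho-S6 with just a small fall in IL1A and IL1B, short of what knockdown achieves. We can't yet say whether that carries over to mice.

Run a small vehicle-versus-drug cohort, with age-matched knockouts and littermates as the genetic benchmark. Harvest on a common schedule and measure phospho-S6 and both transcripts in each liver. Revise dosing if the drug fails to suppress phospho-S6, and investigate the benchmark if knockout cytokines aren't lower. Then use the drug-associated difference and the variation between animals for your power calculation.

Is this certain to give you a successful drug experiment? No. A small cohort yields a rough estimate, and extra mice can help detect a slight effect but cannot enlarge it. It does replace an assumption with a measurement. Run that cohort first, then power for the effect you find if it is worth pursuing, or use the knockouts if you need more suppression.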